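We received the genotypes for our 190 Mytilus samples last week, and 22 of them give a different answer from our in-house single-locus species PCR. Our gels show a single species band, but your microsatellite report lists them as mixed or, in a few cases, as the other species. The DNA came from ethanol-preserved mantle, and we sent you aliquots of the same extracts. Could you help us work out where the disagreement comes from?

The likeliest explanation is that both results are correct and these mussels have mixed ancestry. Mytilus species hybridise readily, and one locus cannot describe the whole genome. Half of first-generation backcrosses show a single species band at a diagnostic locus, and later generations can be homozygous for one species' allele while mostly belonging to the other.

These are the causes to consider, likeliest first.

1. Introgression would give repeatable results in both assays, with the 22 concentrated at sites that also have two-banded animals or both species. In that case, use the multilocus ancestry.
2. The microsatellite assignments may be weak, because these species share alleles and null alleles are common. Wide ancestry intervals, missing loci or scores near the cutoff would point to this. A small panel can also call a pure animal mixed with high confidence, so we should simulate pure genotypes and see how often our settings miscall them. The fix is for us to reanalyse with suitable pure references and without the problem loci.
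3. Your PCR may be missing an allele through a primer mismatch or preferential amplification. Repeat it with a known heterozygote or a 1:1 mix of both species' DNA, annealing 2 to 3 °C lower. If you use Me15/16, run a 3% gel long enough to separate the edulis and trossulus bands, which differ by only 12 bp.
4. A sample mix-up or contamination in either lab is worth checking, especially for the complete reversals. Swaps often follow plate position, while mixed DNA gives three or four alleles at several loci.

Please send us the 22 IDs with their sites, gel images, plate layout and the name of your assay, so we can compare them with our traces and assignment scores. Meanwhile, re-extract the reversed samples, a few mixed ones and four that agreed, for both labs to type blind. A changed result indicates a technical problem, while an unchanged one leaves ancestry or the markers themselves.

If doubt remains, a small panel of ancestry-informative SNPs should settle it. Until then, keep the 22 in your dataset as unresolved.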